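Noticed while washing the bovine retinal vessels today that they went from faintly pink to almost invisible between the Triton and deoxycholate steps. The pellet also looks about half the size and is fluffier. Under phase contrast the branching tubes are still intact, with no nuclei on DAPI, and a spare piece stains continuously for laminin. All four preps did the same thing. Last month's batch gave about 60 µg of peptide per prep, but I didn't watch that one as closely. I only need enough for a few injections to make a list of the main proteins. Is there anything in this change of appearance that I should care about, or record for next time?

This sounds like successful decellularization, and I'd carry on with the digest. The pink was most likely residual hemoglobin, and removing the cells leaves nearly transparent basement membrane tubes that form a smaller, looser pellet. Intact branches, continuous laminin and no nuclei are what you want to see, and all four preps behaving alike is reassuring.

Pellet size says little about matrix yield. At 0.5 to 1 µg per injection, even a quarter of last month's 60 µg would be plenty. The only real risk is discarding vessels you can barely see.

For the remaining washes and next time, I'd do the following.

1. Mark the outer side of the tube before spinning, aspirate from the opposite side against a dark background, and leave about 50 µL behind. Use low-binding tubes and tips, since the vessels stick to plastic.
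2. Keep the supernatants until you have the peptide yield. If the pellet drifts, spin again at about 10,000 to 15,000 g for 10 minutes. A drop of supernatant under phase contrast will show whether you're losing vessels.
3. Wash about three times after deoxycholate, because any that remains precipitates when you acidify. If the digest turns cloudy then, spin it and take the clear supernatant for cleanup.
4. Record the number of retinas, detergent concentrations, times, temperatures, spin settings and the step where the color went. Add a pellet photograph, a phase image and the final peptide yield as your reference for a normal batch.

If the yield is unexpectedly low, check the saved washes and look for undigested material before starting again. You can also pool the four preps, since you only need a protein list. Expect collagen IV, laminins, nidogens and perlecan near the top, along with some residual cellular proteins, which are normal even with a clean DAPI result.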